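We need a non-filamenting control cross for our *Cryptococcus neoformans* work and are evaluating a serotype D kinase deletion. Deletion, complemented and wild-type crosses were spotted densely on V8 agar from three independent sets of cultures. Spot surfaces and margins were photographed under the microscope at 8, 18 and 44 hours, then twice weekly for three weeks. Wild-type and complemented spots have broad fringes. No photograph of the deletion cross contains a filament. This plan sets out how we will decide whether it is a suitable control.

A late fringe shows only what has accumulated at the edge of a crowded spot, so its width need not reflect how readily the cells began to filament. This matters when a mutant makes a reduced fringe. A cross that has lost a repressor can start by about 8 hours and later look weaker than wild type, and direction must then be judged from onset and from the sparse interior of a diluted, thinly spread mixture.

Here, the deletion cross has no filaments at any time, including 8 hours. There is no early burst for a late photograph to misrepresent. Ordinary spots are adequate for detecting complete sterility, so we will score the existing plates as usual.

1. We will confirm from the records that each cross contained both mating types in equal numbers, and that all crosses shared the same medium, temperature and lighting.
2. We will accept a set only if its wild-type cross filamented, which shows that conditions supported mating.
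3. We will verify that the deletion spots grew well as yeast, so that a dead inoculum cannot explain the result.
4. We will scan the whole margin and surface of every three-week spot, recording filaments, basidia and spore chains as present or absent.
5. We will confirm that the complemented cross filamented in each set, tying the defect to the deleted gene.
6. If every deletion spot is negative, we will report the cross as sterile under these conditions and adopt it as the control.

Laboratories differ on whether thin fringes mislead, and the evidence comes mainly from one regulator. Should the final scan reveal a few filaments, we will withdraw the sterile label and check this strain's onset and interior on diluted slides ourselves. Otherwise, the spots answer the question and no further assay is needed.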